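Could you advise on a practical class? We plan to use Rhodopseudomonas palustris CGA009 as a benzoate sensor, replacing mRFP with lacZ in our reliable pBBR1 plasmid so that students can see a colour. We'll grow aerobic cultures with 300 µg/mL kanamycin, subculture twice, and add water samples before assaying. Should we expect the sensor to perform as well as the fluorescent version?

Your sensor has to survive repeated rounds of growth, and carrying it has a price. Over such rounds, cells that pay less become more common. Something comparable happens after gene editors are delivered with polyethylenimine: the edited share can decline, probably because heavily dosed cells lag behind the rest.

In your flasks, bacteria without the plasmid would add density but no colour. You may get a fainter response than the construct can give, so students could call a sample negative when it contains a little benzoate.

Which plasmids suffer has to be learned by measurement. In CGA009, kanamycin is as good as gentamicin for pBBR1-mRFP. With lacZ, it leaves fewer plasmids than chromosomes and roughly a third of the activity. It also takes over a day to stop wild type, against about half a day for gentamicin, which may explain the loss. The evidence is limited, and your promoter could change its size.

Switch the marker and use gentamicin at 300 µg/mL. Confirm that wild type stops promptly and yields no survivors after ten days on drug-free agar. Then take the finished sensor through both subcultures and check by qPCR that marker copies outnumber chromosomal dxs copies.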